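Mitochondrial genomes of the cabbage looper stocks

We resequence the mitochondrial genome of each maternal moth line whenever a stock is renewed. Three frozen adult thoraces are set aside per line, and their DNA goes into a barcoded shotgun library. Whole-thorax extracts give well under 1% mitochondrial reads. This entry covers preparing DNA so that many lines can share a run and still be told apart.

Above all, keep the supernatant of the middle spin. Plenty of nuclear DNA survives 1,000 × g, so the next pellet, traditionally called mitochondrial, offers no enrichment over whole thorax.

Spins last 10 minutes at 4 °C.

1. Dounce the thoraces in 1 mL of chilled 0.32 M sucrose, 1 mM EDTA, 10 mM Tris-HCl, pH 7.8. Reserve some as your baseline.
2. Spin at 1,000 × g to drop cuticle and debris.
3. Spin the supernatant at 6,000 × g to remove nuclear material. Save this pellet only for checking.
4. Spin the remaining liquid at 13,000 × g and extract the pellet, which is the enriched fraction.
5. Verify separation by qPCR. Ct(single-copy nuclear) minus Ct(mitochondrial) should be highest in the final pellet, and each cycle above baseline represents a doubling.
6. Sequence a pilot before pooling, since most reads will probably still be non-mitochondrial.

The middle force comes from a single species. On first use, try 2,000, 4,000, 6,000 and 8,000 × g, and keep whichever gives the best final ratio with enough library DNA. Too little force separates poorly, while too much also pellets mitochondria.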